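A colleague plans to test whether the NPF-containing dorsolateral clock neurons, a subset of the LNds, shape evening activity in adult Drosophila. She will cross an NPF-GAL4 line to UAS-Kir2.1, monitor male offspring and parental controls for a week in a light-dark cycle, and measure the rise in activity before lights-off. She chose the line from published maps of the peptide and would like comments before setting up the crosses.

A quick reading could credit altered evening activity to LNds that were never silenced, or dismiss them because nothing changed. The plan takes the driver's coverage from a peptide map. That shortcut fails for an sNPF-GAL4 line, which seldom labels the adult clock neurons reported to contain sNPF. NPF is a different peptide and her line may be fine, but checking costs only one cross.

She should combine her driver with 40xUAS-mCD8::GFP, collect about five males at zeitgeber time 20, and stain their brains for Timeless and GFP. After identifying LNds by Timeless and position, she should count the GFP-positive ones per hemisphere. Bright NPF neurons elsewhere will show that the staining worked. Good coverage should then be confirmed with tagged Kir2.1.

Because NPF neurons also lie outside the clock, an LNd claim needs further support, such as the same phenotype from a separately verified LNd driver.

I recommend starting the monitors once the expected subset labels consistently, and evaluating a replacement line if it hardly labels at all.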